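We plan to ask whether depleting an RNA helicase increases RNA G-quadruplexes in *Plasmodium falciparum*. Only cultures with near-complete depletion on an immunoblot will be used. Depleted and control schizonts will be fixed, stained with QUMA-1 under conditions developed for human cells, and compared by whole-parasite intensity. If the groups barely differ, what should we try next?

Failed depletion is the obvious suspect, but the immunoblot requirement covers that.

What remains untested is whether the marker identifies the same thing in this system as in its original one. When a second population shares a label, the pooled measurement can mostly describe the newcomer. The macrophage marker F4/80, for example, also stains dendritic cells in the brown fat of chilled mice, and they probably generate most of the division signal credited to macrophages.

A schizont's many nuclei offer just such a second source. A real increase in RNA quadruplexes could look slight against their DNA, and the helicase might be wrongly dismissed.

The next experiment is nuclease digestion. QUMA-1's RNA selectivity does not appear to carry over to fixed parasites, where much staining is nuclear and DNase-sensitive and only some is RNase-sensitive. Treat permeabilised, stage-matched slides from both groups with DNase (about 0.12 U/µl), RNases A and T1, or buffer, for one hour at 37°C. Stain with 1 µM QUMA-1 and verify DNA digestion with DAPI. Then repeat the comparison using only signal that resists DNase and is removed by RNase.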